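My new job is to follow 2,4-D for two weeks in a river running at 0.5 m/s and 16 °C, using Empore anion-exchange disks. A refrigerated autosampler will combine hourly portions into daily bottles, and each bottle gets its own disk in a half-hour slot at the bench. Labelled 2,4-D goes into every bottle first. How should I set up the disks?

Incomplete recovery comes to mind first, but the labelled standard will correct for that.

A long campaign in moving water also raises the question of whether the collector will last. Bare disks can start breaking down after about seven days in such a river, for reasons unknown, hence their limit of one to four days. Even covered ones can be halfway to equilibrium in six.

Both problems require days of immersion, though, and my disks never enter the river. Each meets its sample for half an hour at most. Ordinary extraction on bare disks will do. I'll condition with acetone, methanol, water, 1 M sodium hydroxide and water, keep them wet, draw the sample through, dry, and elute with 10 mL of 9:1 ethyl acetate/acetic acid.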